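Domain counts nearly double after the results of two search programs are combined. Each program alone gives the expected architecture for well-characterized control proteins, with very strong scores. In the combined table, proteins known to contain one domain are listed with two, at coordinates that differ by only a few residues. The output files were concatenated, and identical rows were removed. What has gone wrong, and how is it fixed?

The same domains are being counted twice. The two programs place boundaries slightly differently and report different scores, so their rows are not identical and both survive your duplicate removal. You can fix this by merging on overlap, without repeating the searches.

1. Put both outputs in the same format, with matching protein identifiers, family accessions and coordinate conventions. Add a column naming the program.

2. Within each protein and family, pair hits whose overlap covers at least 50% of the shorter hit, taking the best overlaps first. Requiring overlap preserves real tandem repeats, which merging on family name alone would erase.

3. Keep one row per pair, with boundaries chosen by a fixed rule, such as greater model coverage. Retain both scores in separate columns, since they may not be comparable.

4. Keep unpaired hits that pass their own program's threshold, and inspect cases where one long hit spans two short ones, which may be a split domain or two repeats.

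Your single-domain controls should now have one row each, and the total should be close to that from either program alone. Check a known repeat protein too, to catch excessive merging. If extra rows remain, look for related families matching the same region and resolve those by clan or superfamily.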